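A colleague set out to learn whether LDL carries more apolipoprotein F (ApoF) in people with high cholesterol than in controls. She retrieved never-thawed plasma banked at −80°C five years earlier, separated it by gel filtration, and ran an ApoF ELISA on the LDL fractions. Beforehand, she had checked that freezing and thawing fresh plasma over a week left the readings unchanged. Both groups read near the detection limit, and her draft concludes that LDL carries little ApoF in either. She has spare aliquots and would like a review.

The conclusion does not follow, because most of the ApoF she wanted is probably in fractions she never assayed. At −80°C, ApoF slowly detaches from LDL and then elutes at about 96 kDa. After years, LDL retains very little, which can erase a group difference. This happens without any thawing, and a week is too short to reveal it. The HDL-associated pool at 470 kDa appears stable, so the released protein can be assigned to LDL.

She should repeat the work as follows.

1. Measure plasma lipids, then pass the plasma through a 0.45 µm filter. The order matters because filtering can remove up to half the triglyceride.
2. Load 250–500 µL onto two Superose 6 columns in tandem and collect 1 mL fractions. If plasma is short, pool donors with similar lipids and count each pool once.
3. Find LDL by cholesterol and the 96 kDa position with size standards. Assay ApoF in every fraction from ahead of LDL to beyond albumin, and divide the three peaks at the valleys.
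4. Total concentration times fraction volume for each peak. Then calculate **original LDL-bound ApoF = LDL peak + 96 kDa peak**, leaving out the 470 kDa peak. Divide by the volume loaded for a plasma concentration.
5. For a value per particle, divide the summed ApoF by apoB from the entire LDL peak, both in moles.
6. Confirm that the three peaks recover about 90% or more of the ApoF in unfractionated plasma. If possible, also run fresh plasma, which should have no 96 kDa peak.

The revised draft should use groups with matched storage times and describe the values as reconstructed. The supporting evidence is thin, and it suits group comparisons better than claims about individuals. She cannot rescue her existing readings with a fixed multiplier, because the rate of release is too poorly known.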